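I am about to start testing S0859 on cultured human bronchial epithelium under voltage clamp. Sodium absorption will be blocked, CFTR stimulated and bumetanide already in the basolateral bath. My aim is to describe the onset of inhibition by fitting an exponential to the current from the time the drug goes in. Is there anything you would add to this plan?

Add matched inserts with CFTR blocked. Expect S0859 to cause a small, temporary rise there, apparently through calcium-activated chloride channels. In your test inserts, that same rise would mimic a lag and skew the exponential.

Time it and begin fitting once it has passed. You could instead suppress it with apical CaCCinh-A01, after verifying that the rise vanishes and stimulated CFTR current does not shrink. Subtracting the blocked response is acceptable only when it returns to baseline, since S0859 sometimes lowers current without CFTR and you would cancel genuine inhibition.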